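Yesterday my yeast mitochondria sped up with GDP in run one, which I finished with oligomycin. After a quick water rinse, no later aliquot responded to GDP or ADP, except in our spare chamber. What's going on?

Almost certainly you have oligomycin left in the first chamber. It is hydrophobic, sticks to the stopper, stir bar, O-rings and membrane, and survives a water rinse. GDP stimulates respiration mainly because nucleoside diphosphate kinase uses it and ATP to make ADP, so blocking ATP synthase removes both responses. The spare chamber shows that your mitochondria and nucleotides were fine.

To confirm it, run a fresh aliquot in the suspect chamber, add ADP, then titrate in FCCP or CCCP in roughly 0.5 µM steps. No response to ADP followed by a clear rise with uncoupler means phosphorylation is blocked while the respiratory chain still works.

Wash the chamber, stopper and stir bar three times with 70% ethanol for about five minutes each, then soak in absolute ethanol for 15 minutes if the manufacturer allows it. Acrylic can craze, so check first. Rinse thoroughly with water, and clean any syringe that touched oligomycin. A ten-minute stir with leftover mitochondria or 1% BSA helps mop up the remainder. If ADP still does nothing, replace the membrane and O-rings and recalibrate.

Keep run one and the spare chamber's data, but repeat the others. From now on, give oligomycin its own syringe, wash with ethanol after each use, and save those runs for last when you can.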